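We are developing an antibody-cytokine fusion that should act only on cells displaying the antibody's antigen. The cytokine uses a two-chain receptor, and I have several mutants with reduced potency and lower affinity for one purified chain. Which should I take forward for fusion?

Choose those that have lost binding to intact cells carrying the complete receptor but still signal at high concentrations. Compare tagged mutants with wild type by flow titration, leaving off the targeting antibody and subtracting receptor-negative background. Your current measurements are insufficient because a mutant may still grip cells through the other chain, in which case another tether adds little. The evidence is limited to a few IL-12 designs, so verify each pick on antigen-positive cells: an irrelevant-antibody fusion's EC50 divided by the targeted fusion's should be well above one.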